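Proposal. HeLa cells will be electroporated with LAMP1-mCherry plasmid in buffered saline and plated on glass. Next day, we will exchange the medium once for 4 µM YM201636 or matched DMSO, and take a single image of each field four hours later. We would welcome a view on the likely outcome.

Review. Photodamage can distort lysosomes, but one exposure at the endpoint makes it a negligible concern. Dosing soon after DNA delivery raises a separate question, because material carried over from one step can reduce the available dose in the next. YM201636 can readily precipitate with transfection reagents, by an unknown mechanism. Cells exposed to them should get at least three washes in complete medium, particularly as a partial dose still produces vacuoles and can pass unnoticed.

That problem requires a reagent to be left in the dish, and these cells receive their plasmid by an electrical pulse in saline. There is no transfection reagent to carry over. Expect conspicuous, swollen LAMP1-positive compartments with the drug and small puncta with DMSO. The single exchange is appropriate as written.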